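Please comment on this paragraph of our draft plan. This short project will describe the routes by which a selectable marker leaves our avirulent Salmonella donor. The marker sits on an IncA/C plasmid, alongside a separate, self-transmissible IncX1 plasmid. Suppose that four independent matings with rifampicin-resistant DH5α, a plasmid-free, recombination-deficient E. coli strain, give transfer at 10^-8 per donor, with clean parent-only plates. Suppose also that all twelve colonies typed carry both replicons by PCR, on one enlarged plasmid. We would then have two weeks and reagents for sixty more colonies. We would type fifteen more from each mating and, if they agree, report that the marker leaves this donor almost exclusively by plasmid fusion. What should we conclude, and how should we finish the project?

The figure you would report is the share of colonies carrying a fusion. To enter that count, the marker must become mobile in the donor, cross into the recipient, establish there and support growth on selection. Your sentence is about leaving the donor, but the later steps depend on DH5α as well.

Could the colonies be spurious? At 10^-8, rifampicin-resistant donor mutants are a natural worry, but your parent-only plates are clean, and ordinary donors would carry two separate plasmids. One early fusion could dominate a culture, but hardly four independent matings. Homologous recombination after arrival is also unlikely in this recipient. I accept that fusion is a real route and the main one recovered here.

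The recipient's influence is not so easily dismissed. The marker might also transpose onto IncX1, or travel on a mobilized IncA/C plasmid without stable fusion. From general knowledge, IncA/C resistance regions are often rich in mobile elements, and strains differ in how well they receive, maintain and resolve plasmids. DH5α might preserve a fused intermediate that another host would split, or establish one product much more readily than another. With events this rare, such differences could change which route appears dominant, although laboratories have had mixed results on this. That is a risk I cannot size from your data, because all four matings share the same filter.

Sixty more colonies would share it too. Twelve out of twelve already suggests that fusions exceed roughly three quarters of DH5α transconjugants, treating colonies as independent. Seventy-two would raise that bound to about 96%, yet still would not justify “almost exclusively” as a property of the donor.

I would therefore spend the fortnight mating the same donor with two different selectable recipients, such as another E. coli lineage like HB101 and a plasmid-free, recombination-proficient, avirulent Salmonella. Keep your present design and type about thirty colonies from each, watching for the marker arriving with only one replicon. If fusions dominate throughout, report that across the three recipients tested. If they do not, your finding is that the recovered route depends on the recipient.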